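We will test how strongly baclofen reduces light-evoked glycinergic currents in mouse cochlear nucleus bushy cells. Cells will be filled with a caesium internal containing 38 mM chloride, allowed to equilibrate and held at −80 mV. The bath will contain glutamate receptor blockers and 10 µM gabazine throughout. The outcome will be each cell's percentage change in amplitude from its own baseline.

Comparing GABA-A with glycine amplitudes at one voltage misleads when their reversals separate. That finding varies between laboratories and needs checking wherever the two are compared. Here gabazine leaves only glycine current, which is compared with itself. With a stable reversal well away from −80 mV, its driving force cancels.

We will therefore use one holding potential, with routine monitoring of recording stability. For each cell, we will average the baseline and baclofen responses and report 100 × (baclofen − baseline)/baseline, followed by the group mean and confidence interval.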